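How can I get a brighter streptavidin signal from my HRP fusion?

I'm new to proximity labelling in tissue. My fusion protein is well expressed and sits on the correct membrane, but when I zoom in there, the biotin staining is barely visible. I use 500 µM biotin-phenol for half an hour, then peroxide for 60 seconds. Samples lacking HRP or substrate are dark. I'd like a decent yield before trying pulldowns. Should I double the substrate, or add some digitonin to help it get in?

Best answer: Zoom out before you try either. You may already be labelling too much. With that recipe, extracellular matrix micrometres away can be far brighter than the membrane carrying your enzyme. The likely reason is that radicals exhaust the nearby sites and drift on to tyrosine-rich matrix. Dark controls don't exclude this, as the stray signal depends on HRP and substrate too.

Take a stack through the whole tissue with both bait and biotin stained, draw an intensity profile, and measure the gap between the two maxima. If your protein sits against matrix, add a bait that doesn't, or you won't be able to tell good labelling from bad.

If the maxima are apart, the main fix is less substrate. Run 500, 50, 40, 20 and 10 µM side by side, keeping your half-hour incubation and 60 seconds of 1 mM peroxide. Don't give up at 50 µM, which can still be too high. You can also cut the reaction to 15 seconds.

Then work out, cell by cell:

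R = (biotin at the bait − background) / (biotin at the matrix − background)

Pick a condition where R is high, the maxima line up and you reliably see signal. R can improve by an order of magnitude, so the series is worth the effort.

To check that the distant label really is on matrix, give some labelled, fixed tissue 30 minutes in 0.05% collagenase. That label should go, and more laser power may reveal what remains near your protein.

Redo the series if you change how you dissect or move the enzyme to another compartment, and image the exact conditions you'll use for pulldowns. Treat my concentrations as first guesses. They rest on a small amount of microscopy in a single tissue, without mass spectrometry to confirm a cleaner protein list.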